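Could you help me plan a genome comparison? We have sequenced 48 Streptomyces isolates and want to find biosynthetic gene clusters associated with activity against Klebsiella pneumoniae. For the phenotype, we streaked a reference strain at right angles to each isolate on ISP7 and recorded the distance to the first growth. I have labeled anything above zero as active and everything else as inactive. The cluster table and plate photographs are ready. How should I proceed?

Rescore the whole of every streak before comparing genomes. On ISP7, Klebsiella can grow next to an active Streptomyces yet be inhibited farther out, so your inactive group may contain producers, which would blur real associations.

Compare the photographs with producer-free controls, summing the lengths of absent and reduced growth separately. Assign "inactive" only where the streak is normal throughout. Where controls are missing, inoculation was uneven or inhibition is distant, repeat using fresh, evenly swabbed 0.5 McFarland inoculum. Then test clusters against the corrected labels, accounting for relatedness among isolates.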